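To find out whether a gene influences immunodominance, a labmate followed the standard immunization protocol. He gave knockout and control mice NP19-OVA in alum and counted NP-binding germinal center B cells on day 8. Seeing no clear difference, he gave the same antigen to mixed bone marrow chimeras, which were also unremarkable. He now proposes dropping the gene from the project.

Both experiments share a blind spot. At roughly 17 or more NP per OVA, NP cells win so completely that stronger dominance barely registers. Chimeras also ask which genotype wins, which is a separate question. Before dropping the gene, he should reduce the loading to about 3 and about 9, confirming in wild-type mice that both specificities coexist, with OVA and NP ahead respectively. He should then stain knockouts and controls for both and compare dominant-to-subdominant ratios. Losing a restraint on dominance should favor OVA at 3 and NP at 9.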